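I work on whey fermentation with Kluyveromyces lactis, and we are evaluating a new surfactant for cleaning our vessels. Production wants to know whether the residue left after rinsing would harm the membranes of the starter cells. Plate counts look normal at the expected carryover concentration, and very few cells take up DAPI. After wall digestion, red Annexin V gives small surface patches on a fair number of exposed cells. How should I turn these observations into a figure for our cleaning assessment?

First establish where those patches lie. K. lactis divides by budding, and in baker's yeast the scars left by budding bind Annexin V without any stress. Counting them could make a harmless residue look damaging. The evidence is limited even in baker's yeast, so your controls must show whether it carries over.

1. Split a growing starter into a surfactant portion and a water-only portion, using a realistic contact time.
2. Loosen the walls at room temperature in buffered 1.2 M sorbitol. Begin with Zymolyase 100T at about 50 µg/ml for 60–90 minutes, then adjust for your species until the probe has access and scars are still recognizable.
3. Apply red Annexin V in calcium-containing sorbitol buffer for 20 minutes. Counterstain chitin with Calcofluor white and record both colors from the top to the bottom of each cell.
4. Sort patches by chitin shape. Those at rings belong to scars and do not count. Those at filled spots do count, since chitin also builds up at wounds.
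5. Divide the number of cells with any patch away from a scar by the number scored, and multiply by 100. Compare the two portions, keeping burst or evenly stained cells in their own category. Simply subtracting raw totals would hide new wounds on scarred cells.
6. See whether control patches fall mainly on rings and surfactant-induced ones on spots. If they don't, this interpretation is unconfirmed for your organism.
7. Revisit the reassuring DAPI result. Yeast appear to reseal so rapidly, using calcium, that most wounded cells can stay dark. Give undigested cells 15 minutes in DAPI medium alone, with surfactant, with 20 mM EGTA, and with both. A large rise only in the last tube points to wounds that are normally repaired.

Enter the result as the percentage of cells with phosphatidylserine exposed outside scars. EGTA may increase sensitivity to the surfactant, so its percentage does not predict the wounding rate in your vessels.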